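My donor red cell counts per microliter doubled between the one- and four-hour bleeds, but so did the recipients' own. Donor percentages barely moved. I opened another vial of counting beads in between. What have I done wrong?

The new bead vial is the likely culprit, and your transfer is probably fine. Recipients can't double their red cell count in three hours, and both populations rising together points to a shared counting factor. Collecting half as many beads per cell would do exactly this.

Check these in order:

1. One vial may have been poorly mixed. Beads settle quickly, and repeated sampling without mixing also changes the concentration of what remains. Vortex for 30 seconds before dispensing, reverse pipette, and mix each tube again before acquisition.
2. The new lot may have a different concentration or fall partly outside your gate. Compare the label with your spreadsheet, and check the bead gate and acquisition threshold.
3. The blood volume or dilution may have differed between bleeds. Suspect this if the vials agree.

The quickest test is to count one diluted blood sample with both vials in triplicate. Mouse blood should contain roughly 9–10 million red cells per microliter, which also tells you which time point is wrong, even if the old vial is gone.

If you find a consistent difference between vials, apply that factor and record the correction. Otherwise, use donor percentages, which are a sound measure of red cell survival over this interval. Next time, pool enough beads from one lot for the whole time course.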